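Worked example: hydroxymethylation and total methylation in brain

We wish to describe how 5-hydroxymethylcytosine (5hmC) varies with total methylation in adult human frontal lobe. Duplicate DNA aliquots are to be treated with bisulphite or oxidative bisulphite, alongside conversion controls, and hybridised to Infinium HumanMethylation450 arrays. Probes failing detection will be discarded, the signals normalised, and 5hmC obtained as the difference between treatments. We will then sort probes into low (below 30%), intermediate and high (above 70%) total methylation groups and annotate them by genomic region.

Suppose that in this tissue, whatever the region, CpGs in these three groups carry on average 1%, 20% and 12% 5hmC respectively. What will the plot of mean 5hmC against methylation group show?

The obvious expectation is a hump, with 5hmC highest at intermediate methylation. The array covers only about 2% of CpGs and favours promoters, so could that selection distort the shape? It would if promoter CpGs carried different amounts of 5hmC from other CpGs in the same methylation group. Here, however, the group means are the same in every region. Favouring promoters puts more probes in the low group and lowers the array-wide average, but it leaves each group's mean unchanged, and each still contains many thousands of probes.

The hump therefore holds. Mean 5hmC will rise from about 1% at low methylation to about 20% at intermediate methylation, then fall to about 12% at high methylation.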